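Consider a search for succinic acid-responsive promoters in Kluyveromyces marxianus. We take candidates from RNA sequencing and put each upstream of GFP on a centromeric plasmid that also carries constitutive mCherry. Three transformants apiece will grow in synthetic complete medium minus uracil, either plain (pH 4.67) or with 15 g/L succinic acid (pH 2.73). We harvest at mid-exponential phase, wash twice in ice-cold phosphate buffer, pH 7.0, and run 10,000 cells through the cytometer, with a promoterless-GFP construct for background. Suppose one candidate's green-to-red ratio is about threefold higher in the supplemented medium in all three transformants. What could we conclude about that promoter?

The supplement does several things at once. At 15 g/L, succinic acid is about 127 mM, a modest osmotic load, and the fall from pH 4.67 to 2.73 raises the starting proton concentration nearly ninetyfold. With a first pKa near 4.2, about 97% of the acid is uncharged, the form best able to enter cells and release protons inside.

One concern is a direct effect on the fluorophores. GFP is more readily quenched by acid than mCherry, so the ratio does not automatically cancel pH. However, living yeast regulate their cytosolic pH, both samples are washed at pH 7.0, and any remaining quenching would lower green relative to red. This is an unlikely source of a threefold rise.

The denominator could also move. Sharing a plasmid largely cancels copy number, but acid stress may change the constitutive promoter's activity, and slower growth changes protein accumulation and maturation. Red would have to fall by two-thirds to explain the result alone, which would be obvious in the separate channels. Slower growth would, if anything, favour the slowly maturing mCherry. The promoterless construct, grown in both media, covers altered autofluorescence.

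The serious issue is what acidity does during growth. A drop of two pH units can activate cell-wall and general stress responses, readily enough to change a promoter's output threefold. Washing does not remove GFP already made, and all three transformants share this confound. A promoter responding only to low pH could give exactly the same result.

Provided green itself rises, the promoter is induced about threefold relative to the reference by succinic acid medium at pH 2.73, but it cannot yet be called succinic acid-responsive. That requires comparison with plain medium adjusted to pH 2.73 with HCl, alongside succinic acid medium adjusted to pH 4.67. Induction beyond the HCl control would support a succinic acid effect, and another weak acid at matched pH would test its specificity.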